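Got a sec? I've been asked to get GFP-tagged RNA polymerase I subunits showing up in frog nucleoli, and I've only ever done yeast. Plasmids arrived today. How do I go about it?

The usual route is to make capped mRNA from your plasmids, inject it into Xenopus oocytes, and image the isolated nuclei a day or two later. Their nucleoli are huge, and there's no transformation or selection. Ask a frog lab for oocytes and an afternoon's injection training.

1. Check the maps and sequence the inserts. You want an SP6, T7 or T3 promoter upstream and ideally a poly(A) signal or tract downstream, as in pCS2+. Otherwise, subclone or add the promoter by PCR.
2. Linearize beyond the poly(A) sequence, typically with NotI for pCS2+, provided it doesn't cut your insert. Transcribe with a capping kit (SP6 for pCS2+), purify, check on a gel, and freeze aliquots at minus 80 °C. Keep everything RNase-free.
3. Get defolliculated stage V or VI oocytes and let them recover overnight in Barth's or ND96 with antibiotic at 18 °C.
4. Inject 25 to 50 nl into the cytoplasm, trying about 2, 10 and 25 ng with 20 to 30 cells each. Coinject a few ng of red-tagged fibrillarin mRNA as a marker and positive control, and keep some cells uninjected.
5. Incubate at 18 °C, removing dead cells daily. Look at 24 and 48 hours, and again at 72 for large subunits.
6. Yolk hides the nucleus, so blot an oocyte, submerge it in mineral oil, nick the dark pole and gently squeeze the nucleus out. Mount it in oil with a grease spacer and image promptly by confocal, near the coverslip.

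You should see small GFP spots inside the fibrillarin signal. If only the marker shows, check expression with a GFP western. If the whole nucleus glows, lower the dose and wait longer. If an intact fusion still won't join the marker, try embryos before moving the tag (100 to 500 pg at the one- or two-cell stage, imaged after gastrulation). Core subunits of some complexes fail to accumulate in an oocyte's already assembled nucleoli, probably because their sites are filled, though that may not apply to Pol I.

If your plasmids have only a CMV promoter, you can inject about 0.1 to 1 ng of DNA directly into the nucleus, though that's trickier. Start with one subunit, and practice dissections on spare cells.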